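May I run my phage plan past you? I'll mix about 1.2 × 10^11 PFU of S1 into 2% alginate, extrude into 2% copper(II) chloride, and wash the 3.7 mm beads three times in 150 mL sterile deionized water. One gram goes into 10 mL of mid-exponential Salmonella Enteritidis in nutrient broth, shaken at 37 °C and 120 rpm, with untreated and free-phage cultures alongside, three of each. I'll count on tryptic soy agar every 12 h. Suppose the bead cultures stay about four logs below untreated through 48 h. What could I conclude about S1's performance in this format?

Consider what a Salmonella cell meets when your beads arrive. Their crosslinker is copper, which is itself antibacterial. Water washes remove free copper chloride but leave the copper bound to alginate, and broth then supplies amino acids and peptides that draw it out. A gram of 2% gel holds roughly 50 μmol, or about 5 mM if fully released into 10 mL. Broth complexation softens the toxicity, but even partial release could reach inhibitory millimolar levels, and injured cells may fail to form colonies.

The phage has an even harsher start, sitting in roughly 0.12–0.15 M acidic copper solution during gelation and then beside bound copper. Substantial inactivation is plausible, so your input titre says little about the delivered dose. Steady suppression for 48 hours also fits copper, since a single phage often allows resistant bacteria to regrow.

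You could conclude that the beads suppress Salmonella, but not that S1 is responsible. Copper could explain much or all of the four logs, and neither control separates the two. Add identically washed phage-free copper beads, measure dissolved copper, and titre S1 from citrate-dissolved beads and culture supernatants. Credit S1 only with suppression beyond the blank beads, or switch to calcium alginate with its own blank.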